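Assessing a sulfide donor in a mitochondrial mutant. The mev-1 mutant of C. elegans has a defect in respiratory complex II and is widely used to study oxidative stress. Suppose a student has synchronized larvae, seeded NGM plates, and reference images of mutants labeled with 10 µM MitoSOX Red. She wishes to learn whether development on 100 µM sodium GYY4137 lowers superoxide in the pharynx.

Her most important decision is to keep the two reagents on different plates. When they are combined, the donor can quench the probe, producing faint animals that appear rescued. The effect is only qualitatively documented and does not apply to every donor, so compatibility should be tested directly.

She first compares seeded plates without animals, containing vehicle or donor, each with or without MitoSOX. She repeats the comparison in buffer, generating superoxide with xanthine and xanthine oxidase. The fraction retained is (donor with dye − donor blank) / (vehicle with dye − vehicle blank). A deficit exceeding replicate variation signals interference.

She then pilots sequential exposure. Larvae develop at 20°C without dye, receive three M9 washes as young adults, and move to donor-free plates containing 10 µM MitoSOX. Staining proceeds in darkness just until controls clearly exceed autofluorescence. After an hour on plain seeded plates, terminal bulbs are imaged at constant settings.

A credible decrease also requires normal staining after a brief prewash donor exposure, a membrane potential check, and agreement from an independent redox sensor.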